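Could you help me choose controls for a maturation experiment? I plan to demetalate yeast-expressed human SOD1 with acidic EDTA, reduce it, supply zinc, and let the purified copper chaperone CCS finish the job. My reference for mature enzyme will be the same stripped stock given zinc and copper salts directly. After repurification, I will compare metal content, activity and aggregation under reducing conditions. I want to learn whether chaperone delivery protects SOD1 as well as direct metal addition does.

Validate your reference first. Human SOD1 stripped and reloaded with salts loses most of its free cysteine labeling. It has also been reported to resist aggregation where untreated yeast-derived protein aggregates. Your two products could therefore match in metals and activity while differing chemically. Whether the CCS route preserves labeling is something you need to measure.

1. Keep four samples: untreated, metal-free, salt-loaded and CCS-loaded SOD1. Remove CCS and reductant before analysis, since both react with the thiol probe.

2. Measure copper and zinc per subunit in each. Untreated protein can be well short of copper, so fuller loading remains a possible reason for extra protection.

3. Incubate each at 0.5 mg/ml with 3 mM fresh 5 kDa maleimide-PEG in 50 mM MOPS, 0.1 M NaCl and 1% SDS, pH 7, for 3 hours at 37 °C. Compare the shifted fractions by SDS-PAGE. The gel may undercount buried cysteine and will not identify a modification.

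4. Run all four in the same aggregation assay.

5. If the salt-loaded sample stays soluble while untreated protein aggregates, do the deciding control. Dialyze some extensively against 0.1 M sodium acetate and 10 mM EDTA, pH 3.8. Verify that the metals are gone and label it again. Return it to the identical aggregation conditions, with the original metal-free stock as a positive control.

6. Attribute the resistance to metals only if aggregation comes back. Unless labeling recovers too, that conclusion covers only the modified protein.

If only the original metal-free stock aggregates in that retest, regard your reference as lastingly changed. Drop it, and compare the CCS product with untreated SOD1, giving the occupancy and labeling of both.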